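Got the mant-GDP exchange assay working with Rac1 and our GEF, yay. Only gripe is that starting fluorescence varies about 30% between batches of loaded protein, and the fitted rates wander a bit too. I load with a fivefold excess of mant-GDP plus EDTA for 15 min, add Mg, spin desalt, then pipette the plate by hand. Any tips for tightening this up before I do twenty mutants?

The likeliest culprit is variable loading and recovery. A fivefold excess gives at best about 83% labelling, because the original GDP competes, and spin columns vary in both protein yield and free nucleotide carryover.

I'd make one large batch for the whole series. Use a 20-fold excess of mant-GDP with 5 mM EDTA, comfortably above any Mg present, for 20 to 30 minutes at room temperature. Add MgCl2 to 20 mM, chill, and desalt on a gravity column or two successive spin columns. Measure protein afterwards by Bradford, since nucleotide interferes at 280 nm, and mant at 355 nm, then snap-freeze single-use aliquots. If the mutations are in Rac1, load them in parallel with wild type and check each this way.

Starting brightness shouldn't itself change a first-order rate, so the wandering probably comes from timing, temperature or GEF dilution. Equilibrate the plate and reagents, include at least a 100-fold excess of unlabelled nucleotide, and start one column at a time with a multichannel or injector. Choose a GEF concentration giving a half-time of a few minutes, and fit with the amplitude and plateau floating.

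Put wild-type and no-GEF triplicates on every plate, and report rates relative to that wild type after subtracting intrinsic exchange. If replicates still differ by more than about 10 to 15%, try non-binding plates and 0.01% Tween-20.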